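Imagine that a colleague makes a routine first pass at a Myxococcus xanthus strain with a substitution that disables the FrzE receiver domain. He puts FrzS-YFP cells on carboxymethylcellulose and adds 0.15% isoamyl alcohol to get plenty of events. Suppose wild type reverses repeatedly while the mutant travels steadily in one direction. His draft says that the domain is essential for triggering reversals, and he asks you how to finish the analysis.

The observation is expected, but the draft's conclusion does not follow. This domain is a brake. Cells without its function reverse more than wild type at low stimulus and stop above roughly half the dose he used. More replicates at 0.15% would only repeat the misleading comparison.

He should film mutant, wild type and a Frz pathway null at 0, 0.04, 0.075 and 0.15% alcohol, checking for movement in each chamber. A workable scoring scheme is one frame every 15 seconds for at least 10 minutes per cell, accepting a direction change only when FrzS-YFP switches poles. That excludes stick-slip movements, though it could miss very fast or incomplete switches. He should then plot reversals per unit time and look for the mutant curve crossing from above wild type to below it.

The crossing would not tell him whether excess signal disables the switch or the domain helps reset it. My recommendation is to remove "essential for triggering reversals" and base the paragraph on the complete curve.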